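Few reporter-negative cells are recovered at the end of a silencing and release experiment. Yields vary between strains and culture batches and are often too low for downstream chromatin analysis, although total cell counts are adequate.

Most likely, the majority of cells have simply reactivated by the endpoint. Where memory is weak, few negative cells are expected, and small differences in growth change the yield considerably. Measuring percent negative before release, at harvest and after sorting separates the main causes.

1. If it starts high and then falls, harvest earlier. Use a pilot time course to find when 20 to 30% remain negative, and match cultures by doublings, keeping them in log phase.
2. If it starts low, silencing was poorly established, and late negative cells cannot be assumed to reflect memory. Use fresh, verified isolates, grow them longer under silencing conditions, or sort a distinct negative population before release and limit your conclusions to that subset. With tethered Clr4 in fission yeast, check the medium and genotype too, as low glucose or impaired glucose signalling (git3Δ) can weaken initial silencing.
3. If it is adequate at harvest but recovery is poor, cells are being lost in handling. Disperse clumps, check sort aborts, collect into BSA-coated tubes and pellet in a swinging-bucket rotor.

Size each culture from the required cell number divided by the negative fraction and the recovery. Ten million cells at 2% negative and 50% recovery means sorting a billion, which is rarely practical.

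For ChIP, crosslink before sorting so that the chromatin state cannot drift, and freeze and pool sorts within each biological replicate. If the late endpoint is essential, use low-input ChIP or CUT&RUN. Avoid regrowing sorted cells to increase the yield, because they will continue to reactivate.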